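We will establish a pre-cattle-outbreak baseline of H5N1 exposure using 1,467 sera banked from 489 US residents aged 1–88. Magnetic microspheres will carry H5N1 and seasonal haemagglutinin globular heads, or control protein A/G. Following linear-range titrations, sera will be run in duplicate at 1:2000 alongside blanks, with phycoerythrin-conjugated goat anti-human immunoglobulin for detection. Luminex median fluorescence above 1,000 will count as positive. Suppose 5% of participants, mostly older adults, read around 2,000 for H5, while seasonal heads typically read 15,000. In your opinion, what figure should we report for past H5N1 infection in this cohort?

Five percent means about 24 people, yet human H5N1 infection was exceptionally rare in the US before the cattle outbreak. At such low prevalence, even 95% specificity would explain every positive. Could these be cross-reactions? Using globular heads removes conserved stalk epitopes, but not all shared sites or nonspecific binding. Signals only twice an unvalidated cutoff, far below seasonal responses and concentrated in older adults, fit decades of seasonal influenza exposure. Blanks and protein A/G cannot exclude that. Reactive sera need seasonal haemagglutinin adsorption and H5 neutralisation or haemagglutination-inhibition testing.

Report no infection figure from these data. Report 5% with low-level H5 head binding, probably cross-reactive, establishing neither past infection nor immunity.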